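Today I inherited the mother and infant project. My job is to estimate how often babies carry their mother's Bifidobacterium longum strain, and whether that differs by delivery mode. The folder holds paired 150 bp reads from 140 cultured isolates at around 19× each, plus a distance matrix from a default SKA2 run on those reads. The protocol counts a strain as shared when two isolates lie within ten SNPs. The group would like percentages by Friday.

Those percentages depend on distances I can't yet trust. At 19×, many genuine k-mers won't reach the default count of five, so SNPs vanish and distinct strains could slip under our ten-SNP limit. I'd overstate sharing.

I'll run `ska cov` at our k, covering the lowest-depth isolates, inspect the fit, and rebuild from reads with the indicated `--min-count`, probably 3. No multiplier can substitute, because pairwise losses vary. After checking `ska nk` totals against genome size, I'll reclassify the pairs. Any that flip between plausible thresholds get read mapping before I compare delivery modes.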